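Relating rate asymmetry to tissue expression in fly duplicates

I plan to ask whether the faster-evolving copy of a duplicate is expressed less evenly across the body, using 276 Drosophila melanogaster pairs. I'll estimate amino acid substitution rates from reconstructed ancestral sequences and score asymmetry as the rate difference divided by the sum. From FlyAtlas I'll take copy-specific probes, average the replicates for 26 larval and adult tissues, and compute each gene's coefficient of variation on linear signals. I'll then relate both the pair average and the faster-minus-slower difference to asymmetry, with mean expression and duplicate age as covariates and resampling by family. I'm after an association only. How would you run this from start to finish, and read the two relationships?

Your two measures have limits worth sizing up before you fit anything. Across 26 tissues, the coefficient of variation runs from zero to about 5.1 for expression in a single tissue. Equal expression in half the tissues gives about 1, and in a quarter about 1.8. It therefore emphasises narrowly expressed genes, but tau and entropy respond to the same concentration of signal and should rank genes similarly. Another measure would have to reorder many pairs systematically to reverse your result, which is unlikely.

Array background can flatten a weak gene's profile. A signal of 100 in one tissue over a background of 10 everywhere gives roughly 1.3 instead of 5.1, whereas a signal of 5,000 gives about 4.8. This mainly affects barely detected copies, and your expression covariate helps account for it.

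Asymmetry is also noisy when substitutions are few. Equal true rates give an apparent asymmetry of roughly 0.25 with ten substitutions per pair, against 0.08 with a hundred. Adjusting for age absorbs much of that trend, and occasionally mislabelling the faster copy should mostly weaken the association.

I would run it as planned. Align each pair with outgroups, reconstruct the ancestor, and calculate asymmetry as faster minus slower over their sum, omitting pairs with no substitutions. Confirm probe specificity and detection in at least one tissue, average replicates, and calculate the coefficients. Regress the pair average on asymmetry, age and average log expression, then do the same for the signed difference, adding the difference in log expression. Bootstrap whole families for intervals. With 276 pairs, you can detect correlations of roughly 0.17 to 0.2.

A positive slope for the average means that more asymmetric pairs are less evenly expressed overall, without identifying the copy responsible. Positive differences that grow with asymmetry mean that the faster copy is the less even one, which answers your question. If only that copy changes, expect the average's slope to be about half the difference's slope.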